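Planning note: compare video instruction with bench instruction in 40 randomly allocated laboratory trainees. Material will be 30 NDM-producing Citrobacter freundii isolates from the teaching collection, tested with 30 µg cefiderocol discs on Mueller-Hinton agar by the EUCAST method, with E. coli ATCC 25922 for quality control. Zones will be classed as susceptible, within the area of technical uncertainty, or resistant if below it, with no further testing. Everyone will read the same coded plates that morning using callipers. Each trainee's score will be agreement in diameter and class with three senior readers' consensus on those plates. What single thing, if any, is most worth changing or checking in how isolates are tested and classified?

We are measuring how well trainees read a plate, so we need to ask whether anything in the testing could separate the two groups or make the consensus an unfair reference.

The agar does more than support growth. Cefiderocol enters through iron uptake systems, so iron content can shift its zones, and zinc availability affects NDM activity. But the EUCAST disc method uses ordinary Mueller-Hinton agar, with iron depletion reserved for broth testing, and we have ATCC 25922 to flag gross problems with discs or medium. Any remaining shift is present on the very plates that both trainees and seniors read.

Next, NDM producers often give zones near the breakpoint, and the area of technical uncertainty does not settle whether an isolate is truly susceptible. That would matter if we were reporting to clinicians or estimating resistance prevalence. Here we only need everyone to apply the same three bands, so MICs would not alter a single score. Clustering near a boundary could turn a millimetre's difference into a class disagreement, while a mostly resistant collection could make classification too easy. In either case we still have agreement in diameter, which does not depend on where the boundaries fall.

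The drug can also leave colonies within the zone, making the edge harder to judge. Handling those is part of the skill being taught, however, and both groups face the same examples, with three senior readers damping any individual quirk. Finally, the plates could change as they sit out, but already grown zones should move little over one morning, and coding keeps isolate identity from guiding the readings.

None of these poses a material risk to the comparison between video and bench instruction. We can test and classify the isolates as planned.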